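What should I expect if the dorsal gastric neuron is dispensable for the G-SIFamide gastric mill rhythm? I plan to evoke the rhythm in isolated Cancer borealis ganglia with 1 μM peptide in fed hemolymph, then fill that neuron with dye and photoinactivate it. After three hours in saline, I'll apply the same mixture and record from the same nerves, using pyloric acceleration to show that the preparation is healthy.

Your before-and-after design changes two things, since the preparation loses a cell and also gains a history. A challenge often has less impact the second time. Poorly coordinated mutant mice can keep up with normal mice on a rotating rod after earlier sessions, possibly through practice, so the test stops revealing what it otherwise would.

Your control application is that earlier session, although there is no reason to assume a common mechanism. Expect little or no rhythm afterwards even if the neuron is dispensable. You could easily declare it essential by mistake.

For reasons still unknown, one exposure to G-SIFamide in hemolymph largely prevents later gastric mill activation, and even six hours of washing cannot be counted on to restore it. Pyloric acceleration persists, so your health check would pass. Randomize ganglia to inactivation or a sham procedure first, then give each a single 15-minute application and compare the groups. Score inferior cardiac neuron bursts lasting at least a second, with pyloric interruptions. Alternation between the lateral and dorsal gastric neurons is an unreliable marker even with both cells intact.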